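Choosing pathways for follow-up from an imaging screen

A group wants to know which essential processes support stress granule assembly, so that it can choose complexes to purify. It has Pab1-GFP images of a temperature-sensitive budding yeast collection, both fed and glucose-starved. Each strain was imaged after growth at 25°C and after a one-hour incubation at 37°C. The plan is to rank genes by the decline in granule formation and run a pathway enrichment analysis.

Enrichment inherits whatever produced the ranking. Let I be the starved percentage of cells with foci minus the fed percentage. As a simple model, write

I(shifted) = I(unshifted) × H × G,

where H is the fraction of the response that survives heating and G is the fraction that survives losing the gene's function.

The proposed ranking assumes that H is near one. However, an hour at 37°C can itself inhibit assembly. With H small, every strain declines, and the strongest starting responders top the list. Dividing by wild type cannot reliably recover G, because both signals are then near background.

The group therefore needs new images with H near one. It should shift cells into prewarmed 37°C medium for about 10 minutes, then starve them warm for 10. The onset of inhibition is poorly mapped, so it should first estimate H in wild type across holds from 0 to 60 minutes. Low H requires gentler heating, since extended starvation lets granules resolve.

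Genes can then be ranked by genotype-by-temperature interaction. Negatives merit an hour at 33°C, and cannot exclude a pathway without confirmed inactivation.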